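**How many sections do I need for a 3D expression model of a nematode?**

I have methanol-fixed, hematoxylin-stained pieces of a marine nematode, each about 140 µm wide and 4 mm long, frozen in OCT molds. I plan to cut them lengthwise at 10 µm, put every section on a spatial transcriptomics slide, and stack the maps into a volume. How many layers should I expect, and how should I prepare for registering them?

**Best answer:** You can get about 14, provided the worm lies in the cutting plane. Full-length sections number roughly (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t. You would have seven at 1° and none at 2°, leaving shifting fragments to register. Squaring the block face cannot level a worm that froze crooked inside it, so re-embed it on a surface the blade has made.

1. Freeze plain OCT on the chuck and cut it flat. Lock the head angle and mark the chuck's rotation.
2. Free the cold piece from its old OCT, especially underneath.
3. Lay it on the bed, touching throughout. Add a little chilled OCT and freeze at once without melting the bed.
4. Retract the head, reseat the chuck at its mark, let the temperature settle, and collect from the first trace.

Both ends should appear within a few cuts of each other. Evidence that RNA is unharmed is limited, so first compare RNA integrity in spare pieces with and without re-embedding.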